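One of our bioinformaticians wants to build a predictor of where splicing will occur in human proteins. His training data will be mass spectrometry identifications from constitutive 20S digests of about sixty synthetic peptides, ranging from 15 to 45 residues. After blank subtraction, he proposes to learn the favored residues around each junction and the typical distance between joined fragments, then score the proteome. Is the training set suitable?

Training on every spliced identification is the usual course, but it lets the artificial ends of the peptides shape the model. Roughly half of unique products with such an end are scored as spliced, versus an eighth of internal ones, and proteins offer few ends.

Blank subtraction also leaves false junctions behind, because the proteasome cuts synthesis impurities into apparent splice products. He should search the undigested peptides for defective chains, chiefly deletions, purge products sharing their junctions, and check influential examples with independently made substrate.

After setting a common minimum of eight residues, he should flag every product containing a substrate's first or last residue in either partner, and tabulate spliced shares for flagged and unflagged products separately. Learning from only the unflagged products is one way to avoid the influence of the ends, and he should budget for losing about 70% of his spliced identifications.

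Distances between partners differ in proteins even after this filtering. He should therefore fit residue preferences on the cleaned internal set and leave the distance term out.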